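Bacterial mating is a way to deliver gene-editing DNA: donor cells pass it to recipients on contact. Add a great excess of donors, though, and you can get fewer edited cells. Standard vectors lack the gene that discourages further mating, so recipients are engaged repeatedly and can die.

Chemists meet something similar when tagging ketones in natural organic matter for mass spectrometry. A middling reagent dose tags best, while a huge one does little better than an underdose. Nobody knows why. These cases share a curve that climbs and then drops.

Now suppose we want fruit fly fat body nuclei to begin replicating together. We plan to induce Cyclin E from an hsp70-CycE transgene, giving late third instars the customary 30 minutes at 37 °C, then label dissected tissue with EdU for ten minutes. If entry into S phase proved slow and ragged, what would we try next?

You may want more heat. But we inherited a forceful setting without trying a moderate one, and a stimulus can hinder the very process it starts. Heat is our donor excess or reagent dose, and nuclei entering together are our product. Since heat also interrupts ordinary transcription, I would suspect that we have overshot. Pushing further could lead us to dismiss a usable tissue.

In salivary glands, 37 °C does delay and scatter entry, probably because cells recover unevenly from that interruption. Thirty minutes at 35 °C brings them in within about 20 minutes of one another, provided you use larvae about to pupate, whose natural S phases have largely ended, and dissect 70–90 minutes after the pulse.

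Fat body is untested. So compare both temperatures, sampling every ten minutes from 60 to 100, and later if needed, with unshocked controls and glands from the same animals. If the benefit carries over, 35 °C should give an earlier, steeper rise in labelled nuclei.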